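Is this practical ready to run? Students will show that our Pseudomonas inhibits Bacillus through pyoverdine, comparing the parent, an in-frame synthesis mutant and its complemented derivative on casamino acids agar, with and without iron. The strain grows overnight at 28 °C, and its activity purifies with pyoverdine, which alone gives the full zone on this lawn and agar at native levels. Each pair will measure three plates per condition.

Most people would ask about effects on downstream genes, but your in-frame, complemented deletion covers that.

I paused instead over assigning an effect to a molecule by knocking out its supply line, since one lesion can have several casualties. The L95D change in the viral export protein Rev overstates the need for self-association because it also puts the protein in the wrong part of the cell. With pyoverdine, both deletion and iron can remove a separate antimicrobial, whose work is then misattributed.

That mistake needs a zone that pyoverdine itself cannot account for. In your strain, the pure compound reproduces the zone at the natural dose, and the activity travels with it. Those are the proper grounds for naming an inhibitor. Run the practical as written, and let the students attribute the lost zone to lost pyoverdine.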